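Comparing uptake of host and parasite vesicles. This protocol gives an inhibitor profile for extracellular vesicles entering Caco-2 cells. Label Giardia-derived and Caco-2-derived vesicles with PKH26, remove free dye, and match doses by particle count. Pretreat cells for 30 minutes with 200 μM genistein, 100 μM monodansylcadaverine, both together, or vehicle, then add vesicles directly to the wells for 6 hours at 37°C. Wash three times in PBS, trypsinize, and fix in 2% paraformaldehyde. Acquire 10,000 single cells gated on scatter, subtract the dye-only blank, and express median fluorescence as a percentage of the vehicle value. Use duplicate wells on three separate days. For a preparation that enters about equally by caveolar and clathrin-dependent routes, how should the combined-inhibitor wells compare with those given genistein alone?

Genistein mainly suppresses caveolar uptake and monodansylcadaverine suppresses clathrin-dependent uptake. Both remain in the wells throughout, so their effects should persist.

The combined wells do contain an extra fluorophore, monodansylcadaverine, which a PKH26-only blank would not subtract. To conceal the additional inhibition, however, it would have to supply a substantial fraction of the vehicle signal. It is excited in the ultraviolet and violet, and negligibly by the 488 or 561 nm lasers used for PKH26, so that is unlikely.

Surface-bound vesicles would also escape blank subtraction, but washing and trypsinization should remove most of them. The remainder would raise the floor without reversing the comparison. Genistein's imperfect selectivity could narrow the gap, but would erase it only if genistein already blocked nearly all the uptake sensitive to monodansylcadaverine.

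The combined wells should therefore show clearly lower fluorescence than those given genistein alone. As rough estimates, if each drug blocks 70–90% of its route, genistein alone would leave 55–65% of the vehicle signal and the combination about 10–30%.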